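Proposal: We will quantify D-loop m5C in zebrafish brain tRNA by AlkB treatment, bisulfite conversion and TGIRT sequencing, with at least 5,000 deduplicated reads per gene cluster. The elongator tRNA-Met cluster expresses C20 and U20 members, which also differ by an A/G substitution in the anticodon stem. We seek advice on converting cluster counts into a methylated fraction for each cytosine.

Review: Sampling noise is an obvious concern, but 5,000 independent reads are ample.

The difficulty is that the counts merge unlike molecules. Those lacking the target are easily treated as blanks, yet if they are misread as positives, they add a bias that depth cannot remove.

U20 members are unlikely to be blanks. A modification there, probably acp3U, withstands AlkB and frequently yields C in TGIRT reads. Pooled retention would then overstate methylation, and dividing by the C20 share would overstate it further.

Please use the A/G difference, which survives bisulfite, to separate the members, and calculate retention within the C20 group alone. Do not classify reads by position 20 itself. Include untreated and AlkB-only libraries, in which misreading should appear as C calls in the U20 group that persist after AlkB. If retention is confined to that group, report probable misincorporation at a modified uridine, and avoid both "m5C" and "modified cytosine".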